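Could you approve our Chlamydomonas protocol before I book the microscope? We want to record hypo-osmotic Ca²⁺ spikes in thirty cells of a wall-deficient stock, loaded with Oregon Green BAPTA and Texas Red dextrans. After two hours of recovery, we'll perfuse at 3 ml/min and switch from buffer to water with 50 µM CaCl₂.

You're asking how a cell senses a physical change while using one with an altered surface. Taking away an outer layer can take away a response too, since the layer may be more than packaging.

With your stock, I'd expect mostly or entirely flat traces, which you might blame on the rig. Wall-deficient strains spike readily in salt, yet appear silent under hypo-osmotic shock. The evidence is thin, and nobody knows whether lost wall-membrane contacts or some other difference is responsible.

Book the session with a walled wild type, in which half to two-thirds of cells should respond. Keep your near-water switch. Score green/red ratios above 1.03 times baseline for two or more consecutive frames, and try that rule on unstimulated traces to check for false events. If you need the mutant, run walled cells beside it.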